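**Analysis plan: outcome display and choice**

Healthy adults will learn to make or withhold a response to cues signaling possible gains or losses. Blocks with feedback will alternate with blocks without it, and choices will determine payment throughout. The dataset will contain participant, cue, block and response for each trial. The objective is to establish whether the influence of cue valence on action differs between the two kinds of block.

**Hypothesis.** We predict greater Pavlovian bias without feedback, because responding should decrease primarily for loss cues. Our working expectation is a rise near 40%. Evidence for that magnitude is sparse, so we will estimate it with a confidence interval.

**Outcomes.** Bias will equal (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), using accuracy per participant and block. We will report changes in every condition, overall accuracy and go minus nogo accuracy. Overall accuracy alone would mislead, since it may improve alongside bias. Block types will not be pooled.

**Model.** A mixed regression of accuracy will fully cross action, valence, block type and centered block number. Nogo, avoid and no-feedback will take +0.5, and the remaining levels −0.5. The hypothesis requires a positive action × valence × block type effect, with its participant random slope retained where estimable.

**Robustness and interpretation.** We will repeat the test using trial-level logistic regression and contrast adjacent blocks. We will not assign a mechanism from the interaction, as reduced perceived control and more cautious responding could each generate it.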